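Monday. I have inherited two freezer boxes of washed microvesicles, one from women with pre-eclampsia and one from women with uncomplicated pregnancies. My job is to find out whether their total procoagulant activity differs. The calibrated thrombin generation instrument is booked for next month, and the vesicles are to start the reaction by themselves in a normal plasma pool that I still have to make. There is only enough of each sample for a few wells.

Most people would leave out corn trypsin inhibitor and phospholipid, then accept anything above the blank. I want both omissions, but the plasma's tissue factor pathway inhibitor (TFPI) would still hold back my weakest samples. Their curves could run past 90 minutes, with unreliable duplicates, exaggerated peaks and no calculable area. Dropping them would cut off the low end of my comparison.

So I need inhibitory TFPI antibodies in the plasma, calibrators included, for 15 minutes at 37°C. I'll try 100 µg/mL first and titrate with spare healthy-donor vesicles.

With that brake off, I must keep the background quiet. I'll order low-contact-activation citrate Monovettes, discard the first tube, and spin before and after pooling. The case for particular tubes is thin, so I'll need to see flat treated blanks, alongside finished healthy curves, before thawing anything precious.

Each well then gets 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. I'll warm for 10 minutes, add calcium and substrate, record for 90 minutes and compare peaks.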